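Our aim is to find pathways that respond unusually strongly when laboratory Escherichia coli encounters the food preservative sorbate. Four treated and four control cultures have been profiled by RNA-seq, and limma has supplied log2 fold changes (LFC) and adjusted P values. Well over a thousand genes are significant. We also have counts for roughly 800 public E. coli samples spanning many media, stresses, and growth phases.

We will regress out each gene's general variability, or transcriptional plasticity (TP), before ranking, because raw fold changes favor habitual responders and hide constrained pathways.

From the public counts, we will remove genes under 150 bp, normalize by trimmed mean of M-values, and compute RPKM. We will exclude genes unexpressed in over 1% of samples or in the lowest 1% of Shannon diversity, and samples with over 5% of genes unexpressed. LOESS (span 0.7, degree 1) will relate the standard deviation of log2(RPKM + 1) to its mean. TP equals the residual plus the average fitted deviation.

For genes with adjusted P < 0.05, we will fit log10|LFC| against log10(TP) within each direction (LOESS, span 0.5, degree 1). Residual e and mean fit m give the score sign(LFC) × (10^e + 10^m).

TP's Spearman correlation with magnitude should start positive, or we will skip adjustment. If it persists afterward, we will revisit the span. Preranked enrichment on scores and unadjusted LFC will identify gained, lost, and consistent pathways at adjusted P < 0.1. Superiority over Wald ranking is untested, so we will also report a test-statistic ranking and confirm new hits independently.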